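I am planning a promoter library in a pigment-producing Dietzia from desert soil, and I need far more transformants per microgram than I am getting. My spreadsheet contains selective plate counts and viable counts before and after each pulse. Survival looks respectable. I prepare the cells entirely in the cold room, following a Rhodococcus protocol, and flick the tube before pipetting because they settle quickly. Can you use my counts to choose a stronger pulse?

A colony can come from one cell or from a whole clump, so plate counts cannot tell you whether your suspension was dispersed. A clump can lose most of its cells and still score as a survivor. Your counts therefore cannot justify a stronger pulse, particularly when rapid settling hints at aggregation.

Cold washing can cause such aggregation, which probably keeps DNA away from many cells. I would proceed as follows.

1. Split an unchilled culture, and take one portion through your cold room routine.
2. Keep the other at room temperature for three washes in deionized water and one in 10% glycerol.
3. Examine both microscopically and adjust them to the same density.
4. Cool both equally on ice, then immediately apply your existing pulse. Include controls lacking DNA.
5. Compare transformants per microgram, calculated as colonies / (µg DNA × fraction plated).

A benefit in Dietzia is an extrapolation from a single Nocardia strain. Repeat on separately grown cultures, and let dispersion and yield decide the wash temperature before you commit the library.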